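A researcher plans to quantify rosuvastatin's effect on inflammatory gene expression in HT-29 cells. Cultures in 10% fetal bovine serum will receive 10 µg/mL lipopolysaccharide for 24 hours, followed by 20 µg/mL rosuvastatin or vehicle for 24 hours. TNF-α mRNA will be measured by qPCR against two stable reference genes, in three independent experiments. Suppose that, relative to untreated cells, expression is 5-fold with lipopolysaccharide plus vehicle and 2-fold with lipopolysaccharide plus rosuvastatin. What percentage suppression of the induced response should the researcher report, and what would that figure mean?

The induced response is the rise above the untreated level of 1. Lipopolysaccharide plus vehicle gives an excess of 4, and lipopolysaccharide plus rosuvastatin leaves an excess of 1, so three of the four induced units are removed. Comparing 2 directly with 5 gives 60%, but that describes total expression, including the baseline.

One possible concern is that lipopolysaccharide damages the cells. Although 10 µg/mL is a high dose, HT-29 cells in serum generally tolerate it, and both compared groups receive the same exposure. Cell loss would largely cancel on normalisation to the reference genes. To create the difference, injury would have to be substantially greater with rosuvastatin and lower TNF-α selectively while both references stayed stable. Nothing given suggests this.

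The subtraction also uses the same baseline for both groups, although rosuvastatin might lower basal expression. If the drug alone halved it, the induced increment under drug would be 1.5, and suppression of that increment would be about 63%. Even abolishing basal expression would leave 50% suppression. A rosuvastatin-only group would therefore be needed to claim an action specific to lipopolysaccharide signalling, but its absence does not change how far the drug returns expression towards the untreated level. The vehicle is shared by both stimulated groups and should have little effect at an ordinary concentration.

The researcher should report 75% suppression of the induced response, calculated as (5 − 2)/(5 − 1), with the fold changes and the variation across experiments. This means that 24 hours of rosuvastatin, added after stimulation, removed three quarters of the elevation in TNF-α mRNA relative to vehicle, leaving expression at twice the untreated level. The figure applies to transcript abundance at about 40 µM drug, far above clinical plasma concentrations, and does not measure secreted TNF-α.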